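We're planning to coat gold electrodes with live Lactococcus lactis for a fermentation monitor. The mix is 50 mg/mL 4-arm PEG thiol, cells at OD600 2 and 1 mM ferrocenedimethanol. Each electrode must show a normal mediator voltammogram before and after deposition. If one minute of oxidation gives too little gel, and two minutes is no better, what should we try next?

Most people would suspect a fouled electrode, but your voltammograms would catch that.

Consider instead who else can use what the electrode makes. When a necessary go-between has several customers, adding up the input overestimates what any one receives. Cells engineered to make extra cystine transporter, for instance, tend to import less than their protein level predicts, probably because other transporters claim the partner it requires.

Your go-between is oxidized mediator, and the bacteria may be reducing it before the PEG can react. You'd see charge without gel and might abandon a workable coating. This is the probable reason why E. coli mixtures on ITO barely gel below about 2 mM, even at modest densities. For your organism on gold, it's a suspicion to test.

Raise the mediator to 5 mM before adding more time, since equal charge needn't give equal gel. Then cover 0.5–5 mM for 10–120 s with cells present, plotting thickness against charge at each concentration. If cells are interfering, similarly sized inert beads should allow gelation at 1 mM. Work comfortably above the concentration where thickness starts responding to time.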